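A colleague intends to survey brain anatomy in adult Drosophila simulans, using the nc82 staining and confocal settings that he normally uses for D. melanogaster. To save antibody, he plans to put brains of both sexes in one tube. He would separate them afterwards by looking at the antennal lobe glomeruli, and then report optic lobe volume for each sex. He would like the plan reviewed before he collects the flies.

The weak step is recovering sex after pooling. In laboratory D. melanogaster, the strongest evidence lies outside the antennal lobe. Males have a visibly larger ring around the mushroom body peduncle, arch above the central complex, and lateral junction between the two, each with a stronger statistical signal than DA1. With the pars intercerebralis at the dorsal midline, these let informed observers sex raw nc82 stacks with essentially 100% accuracy. That accuracy has not been established for D. simulans.

He should therefore begin with labelled material. After comparing known males and females at matching depths, he should take about 20 fresh flies of each sex, identified externally, and stain and image them identically. Someone else should code the stacks. He should then score them blind, examining ring, arch and junction first, the pars intercerebralis next, and DA1 as support.

If all or nearly all calls are correct, the method works for his preparation and he can pool. Otherwise, he should run the survey with one labelled tube per sex while he checks landmarks, damage and staining.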